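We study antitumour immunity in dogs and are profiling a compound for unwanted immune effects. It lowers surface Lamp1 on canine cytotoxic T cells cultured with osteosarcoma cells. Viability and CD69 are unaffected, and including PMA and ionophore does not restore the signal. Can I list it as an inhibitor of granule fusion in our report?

That label could misclassify an adhesion inhibitor. PMA and ionophore bypass the TCR, yet strong secretion still needs integrin contact. Faulty gripping or pulling can spare CD69 and even centrosome polarisation.

With and without compound, measure Lamp1 after no stimulus, PMA/ionophore, targets, and both. Subtract PMA/ionophore alone from both. Selective loss of that increment suggests defective contact, while a reduced PMA/ionophore response suggests defective secretion. Count conjugates among all T cells before blaming fusion.

Evidence is mainly murine and varies between labs, so check that untreated canine cells show both responses clearly.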